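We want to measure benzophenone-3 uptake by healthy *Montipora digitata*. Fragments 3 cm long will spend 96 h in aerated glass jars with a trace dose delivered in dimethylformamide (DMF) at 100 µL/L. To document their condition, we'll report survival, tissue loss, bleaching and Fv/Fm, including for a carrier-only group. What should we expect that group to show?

Your claim of health will rest on the absence of a few particular responses. Whenever a response takes more than the state you care about, some real cases score as nothing. A rat with a spinal injury must be willing as well as able to stay on a rotating rod, so a capable animal that declines gets the same zero as a paralysed one.

Your fragments must be stressed and also lose tissue, pigment or photosynthetic efficiency before they score. You could therefore publish uptake by disturbed corals as the normal rate.

Expect the carrier group to look fine, since those endpoints don't respond detectably even to 1,500 µL/L DMF. However, this species can eject its mesenterial filaments, the digestive threads, at doses below your 100 µL/L. The evidence is limited to one clone, and neither the cause nor any effect on uptake is known.

I would leave the solvent out. Stir excess benzophenone-3 in seawater, in glass, for at least 48 h at test temperature. Let it settle for an hour, pipette off the central 80%, dilute, and measure the concentration. If you can't avoid DMF, aim for no more than 6 µL/L and score filament ejection against a seawater group.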